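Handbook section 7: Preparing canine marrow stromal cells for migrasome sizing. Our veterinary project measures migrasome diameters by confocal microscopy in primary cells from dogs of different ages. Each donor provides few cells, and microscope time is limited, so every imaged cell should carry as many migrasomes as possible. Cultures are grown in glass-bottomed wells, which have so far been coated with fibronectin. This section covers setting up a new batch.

Try poly-L-lysine first, with fibronectin alongside it. Human marrow stromal cells form migrasomes during edge retraction even without travelling, so a good migration surface need not be the most productive. Evidence favouring poly-L-lysine is limited and may not transfer to dogs.

1. Apply each coating at 5 µg/cm². Multiply 5 by the wetted area in cm² and divide by the volume in mL to obtain µg/mL. Two different coatings are needed because titrating fibronectin cannot reveal a better material.
2. Plate passage 3–5 cells sparsely, so that each fibre network has one owner.
3. Fix with paraformaldehyde at about 24 hours, since migrasomes may detach with longer culture.
4. Stain with fluorescent wheat germ agglutinin. It labels membranes broadly, so check a subset for TSPAN4.
5. Capture every side of each cell, because fibres can encircle one that has not moved.
6. Count attached migrasomes on more than 50 cells per coating in each of three independent experiments. Adopt the coating with the consistently higher median, since one preparation can mislead.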